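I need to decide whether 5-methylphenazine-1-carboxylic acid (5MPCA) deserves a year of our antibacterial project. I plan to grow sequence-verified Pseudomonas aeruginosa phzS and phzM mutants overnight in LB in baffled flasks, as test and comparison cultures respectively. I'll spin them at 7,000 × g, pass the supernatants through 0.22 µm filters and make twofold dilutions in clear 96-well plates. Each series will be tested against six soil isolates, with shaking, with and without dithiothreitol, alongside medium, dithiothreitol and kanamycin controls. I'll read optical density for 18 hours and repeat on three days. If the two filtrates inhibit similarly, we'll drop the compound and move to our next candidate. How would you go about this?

The genetics make sense to me: PhzM methylates phenazine-1-carboxylic acid to give 5MPCA, and PhzS converts that to pyocyanin. A phzS mutant should therefore make 5MPCA, while a phzM mutant cannot. But the wells respond only to what survives in the filtrate, so I need to ask what reaches them.

5MPCA is a reactive, unstable intermediate, normally consumed soon after it forms. During an aerated overnight culture in amine-rich LB, it can decay or react to give red, aeruginosin-type products. A strongly coloured filtrate could therefore contain little intact compound, although results differ between labs on whether phzS mutants yield 5MPCA-rich supernatant. Dithiothreitol would not restore what has already been converted, and kanamycin shows only that the assay detects inhibition. Similar curves are exactly what I would expect if 5MPCA were potent but gone before testing.

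The comparison filtrate is also active in its own right. The phzM mutant can divert precursor into other phenazines, including 1-hydroxyphenazine, and both strains release further antibacterials. That background could hide a modest contribution from 5MPCA, while any extra inhibition by the phzS filtrate could come from its breakdown products.

Pigment absorbance worries me less, since each well's starting reading should reveal a substantial offset. Spinning and filtering should remove the producers adequately, and the dithiothreitol control covers the reductant's own toxicity.

I would not drop the compound on matching filtrates, because I think the risk of a false negative is high. I would make two changes. First, base the decision on a dose series of freshly prepared synthetic 5MPCA against the same six isolates. Second, measure intact compound by LC-MS at dosing and during incubation. Inactivity despite confirmed exposure would justify moving on. Rapid disappearance might also justify it, but on grounds of instability, with potency still unresolved.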